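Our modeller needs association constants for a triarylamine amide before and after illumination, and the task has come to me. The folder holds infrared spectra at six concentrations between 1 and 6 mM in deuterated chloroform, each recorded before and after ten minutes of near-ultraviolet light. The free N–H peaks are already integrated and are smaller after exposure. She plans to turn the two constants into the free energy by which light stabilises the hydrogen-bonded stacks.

Most people would convert both series to bonded fractions, fit each, and take −RT ln(K_light/K_dark). That would book oxidation as binding energy. Illumination in this solvent makes radical cations, and each can disturb the spectra of several molecules, apparently through mixed-valence association. I cannot undo this by taking away the radical fraction.

I will start with α = 1 − A/(cℓε), dividing each free N–H area by concentration, path length and the neutral monomer's integrated absorptivity. I can fit the dark values if they prove to be at equilibrium, since such solutions can be metastable. Each illuminated value is only a ceiling, so even a smooth fit would not yield a trustworthy constant.

I will ask for matched dark controls, EPR radical contents and prompt small-angle scattering. Extra stacking requires excess growth at 3290 and 1655 cm⁻¹ with structural support. Growth at 3200 and 1566 cm⁻¹ suggests oxidised species, though those assignments are lightly tested and need checking against our radical kinetics.

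For now, she gets dark estimates and illuminated ceilings, without a stabilisation energy.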